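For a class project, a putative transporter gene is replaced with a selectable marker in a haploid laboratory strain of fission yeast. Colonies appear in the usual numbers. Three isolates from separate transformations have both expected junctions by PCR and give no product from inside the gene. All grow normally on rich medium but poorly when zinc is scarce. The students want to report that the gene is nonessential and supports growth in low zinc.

**1. When can independent, PCR-confirmed knockouts agree and still mislead?**

This can happen in a heterozygous diploid. Editing may make long chromosome stretches homozygous, and a harmful deletion may spare only those cells. Every clone then has an altered background, so conclusions about survival or function must await genome-wide comparison with the parent and control edits.

**2. Do these isolates need that comparison of heterozygous sites?**

They do not, because the strain is haploid. With one copy of each chromosome, it has no heterozygosity to lose. The junction products establish correct replacement, and the missing internal product, provided the parent gives one, argues against a retained copy.

**3. What should the students report?**

They should say that the gene is dispensable on rich medium under their conditions, and that its deletion impairs growth in low zinc. Restoring the gene and checking for rescue is the ordinary confirmation of function. Suppressors and aneuploidy remain possible in haploids, but normal recovery and consistent growth give no particular reason to suspect them.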